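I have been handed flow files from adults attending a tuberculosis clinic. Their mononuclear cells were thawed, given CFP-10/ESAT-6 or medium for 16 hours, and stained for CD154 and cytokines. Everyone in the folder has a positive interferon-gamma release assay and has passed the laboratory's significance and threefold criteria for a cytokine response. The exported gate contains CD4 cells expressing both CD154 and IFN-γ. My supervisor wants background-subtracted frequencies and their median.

Does CD154 give me any reason to hesitate? It would if I were using it alone to decide who is sensitised. In thawed cells cultured overnight, its background can be high enough that noise and non-specific activation pass for a response after subtraction. Support for that warning is modest and other laboratories report mixed results, so for such a job I would check the marker in release-assay-negative and positive donors.

Here, though, every counted cell also makes IFN-γ, and these people are already established responders. Cells expressing only CD154 never enter my numbers. I am simply measuring the size of an accepted response, and ordinary subtraction suits that purpose.

I will look over the gates as I always do, then divide double-positive events by total CD4 events in each well and multiply by 100. Each adult's result is the peptide percentage minus the medium percentage. My supervisor will get a plot of individual values with the median and interquartile range, labelled as net CD154 and IFN-γ co-expression among responders.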